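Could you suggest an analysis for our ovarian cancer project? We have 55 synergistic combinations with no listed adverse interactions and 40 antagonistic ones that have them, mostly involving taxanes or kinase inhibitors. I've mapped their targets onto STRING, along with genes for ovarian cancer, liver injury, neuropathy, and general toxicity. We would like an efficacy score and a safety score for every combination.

Synergistic, warning-free combinations usually have smaller raw network separation from both disease and toxicity genes than antagonistic, flagged ones do. Short distance therefore cannot serve as your danger signal.

Use propagation, which distinguishes the signals better. Retain edges scoring above 400, and walk randomly from each combination's pooled targets, restarting with probability 0.5. After convergence, drop the seeds, cut the ranking at its elbow, and calculate positive-tailed preranked enrichment. Take normalized ovarian cancer enrichment as your efficacy indicator, and liver and general toxicity enrichment as tentative risk indicators. Leave neuropathy out, since neurotoxicity, like cardiotoxicity, can remain reversed.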